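Embryonic neurons scattered evenly across stripes of a guidance protein seem, at a glance, unable to sense it. Yet on stripes with fivefold more protein they accumulate. The customary dose, enough to repel a different population, probably gives too little signal to stop them.

The beta form of the enzyme CaMKII likewise seems unable to cluster when spun at the force that pellets alpha clusters. A harder spin reveals beta clusters, which are probably smaller or looser. Both tests borrow their strength from an easier target.

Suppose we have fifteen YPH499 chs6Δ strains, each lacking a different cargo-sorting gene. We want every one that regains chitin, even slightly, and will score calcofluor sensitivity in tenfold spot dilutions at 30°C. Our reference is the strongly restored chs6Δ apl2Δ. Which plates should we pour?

Conditions chosen to suit a strong reference can leave a smaller response below threshold, where it looks like zero.

| Part | Neurons | Enzyme | Yeast |
|---|---|---|---|
| Customary test | Standard stripes | Moderate spin | YPD, 50 µg/mL dye |
| Easy target | Repelled cells | Alpha | Strong suppressor |
| Overlooked target | Stopping cells | Beta | Partial suppressor |

Expect the customary plate to give too short a list.

The remedies do not match, however. Stronger input helps only while it stays specific, and at 100 µg/mL YPD plates can inhibit trafficking mutants whose chitin is unchanged. Use synthetic complete medium with 50 µg/mL calcofluor instead. It can expose partial suppressors, probably because cells make more chitin on it.

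- Add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, to 900 mL of cooled medium before the dye, to prevent precipitation.
- Include dye-free plates, chs6Δ, the weak positive chs6Δ apl6Δ and the specificity control chs6Δ apl1Δ.
- Confirm candidates by measuring chitin.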